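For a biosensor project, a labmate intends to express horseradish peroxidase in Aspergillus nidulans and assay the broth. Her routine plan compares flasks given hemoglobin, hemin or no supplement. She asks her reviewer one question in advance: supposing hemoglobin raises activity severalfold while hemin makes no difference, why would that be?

That pattern occurs with manganese peroxidase in ΔprtT Aspergillus niger, where heme-free soy or milk at least equals hemoglobin. Protein is the likely reason, but diversion of proteases and slow feeding are both untested explanations. Hemin might simply be poorly absorbed.

Outcomes differ from lab to lab, and her system is different, so she should add flasks with 5 g/L soy, alone and with fresh hemin. She should compare them with 2.5 g/L filtered hemoglobin after subtracting untransformed-host backgrounds. If soy does as well, she should use it. Otherwise, she should keep whichever supplement gives the most.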